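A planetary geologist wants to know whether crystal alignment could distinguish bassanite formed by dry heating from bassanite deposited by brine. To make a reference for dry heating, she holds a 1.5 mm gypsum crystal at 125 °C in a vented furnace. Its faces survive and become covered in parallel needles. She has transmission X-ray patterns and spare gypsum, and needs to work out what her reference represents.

Conversion releases three quarters of gypsum's water. The amount released scales with volume, whereas the exit area scales with surface, so escape gets harder with size. Retained water can dissolve gypsum and precipitate unaligned bassanite. Transmitted X-rays mostly sample the interior, so expect random orientation at 1.5 mm despite the needles. Her reference may therefore record wet growth, although that mechanism is inferred.

It follows that she should grind gypsum to micrometre size first, heat it for an hour at 130 °C, and record brief electron diffraction patterns. Single-crystal spots from porous, originally single grains indicate inherited orientation.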